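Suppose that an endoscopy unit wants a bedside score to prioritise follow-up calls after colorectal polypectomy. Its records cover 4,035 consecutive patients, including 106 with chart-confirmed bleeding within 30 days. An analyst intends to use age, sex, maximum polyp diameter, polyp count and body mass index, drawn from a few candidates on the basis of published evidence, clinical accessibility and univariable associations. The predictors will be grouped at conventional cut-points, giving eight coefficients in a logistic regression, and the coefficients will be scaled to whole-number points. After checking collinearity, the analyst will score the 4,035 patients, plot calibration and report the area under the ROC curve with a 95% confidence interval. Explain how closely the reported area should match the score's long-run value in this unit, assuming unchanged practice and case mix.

The scarce resource here is bleeds, so I'll start with those. There are 106 for eight coefficients, or about 13 each, while the 3,929 patients without bleeding contribute little uncertainty.

Scoring the patients used to build the model will reward some chance patterns, but by how much? Each fitted coefficient adds roughly 1/106 to the squared standardised separation between the groups, so eight add about 0.08. If the area is around 0.75, the real squared separation is about 0.9, more than ten times larger. That noise slightly raises apparent performance and slightly lowers future performance, giving a gap in area of roughly 0.02. It would dominate only if the score were weak, with an area near 0.6.

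Choosing predictors partly by univariable association adds some optimism. That would matter with dozens of candidates or cut-points tuned to the outcome. Here there are few candidates, outside evidence guides the choice, and the cut-points are conventional, so I'd add less than about 0.01.

I also wonder about information lost through grouping and rounding. Both create ties and can cost a little discrimination, but the analyst evaluates the finished points score, so that loss is already in the reported area.

Against these effects I set ordinary sampling error. With 106 events, the standard error of the area should be roughly 0.025, making the 95% interval about 0.05 either side. The likely optimism is less than half that margin.

I therefore expect the reported area to match the unit's long-run value reasonably closely, running high by roughly 0.01 to 0.03 on average. A reported 0.75 would suggest about 0.73 in continued use, give or take 0.05. Bootstrapping the whole procedure would estimate that small correction, but is unlikely to change whether the score is useful for prioritising calls.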